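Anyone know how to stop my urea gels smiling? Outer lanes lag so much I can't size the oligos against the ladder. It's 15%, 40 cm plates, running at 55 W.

That's most likely uneven heating: the centre runs hotter than the edges, so the middle lanes move faster. Clamp an aluminium plate about 3 mm thick flat against the exposed glass, clear of the buffer and electrodes, and drop to about 40 W. A power of 55 W is reasonable for a gel 30 to 35 cm wide, but too much for a 20 cm one, where I'd use 25 to 30 W.

To find the cause, put stick-on thermometer strips at the centre and edge, and load dye across the gel during the pre-run.

1. A smooth curve that grows as the gel warms means heat. Pre-run for 30 to 45 minutes and adjust the power to hold 45 to 50 °C, since a much cooler gel denatures less well. Keep the rig out of draughts, and fill its buffer jacket if it has one.
2. If the temperature is even but the outermost lanes distort, suspect leakage or uneven thickness at the spacers. Check that the upper buffer level holds, use a matched comb and spacers, and clamp evenly over the spacers while casting.
3. If the lag follows particular samples, it's probably salt. Desalt or precipitate them, and load the ladder in the same buffer and volume. Flush urea from the wells immediately before loading, and use the same batch of TBE in the gel and tanks.

For your next run, leave the outer three or four lanes free of samples and fill them with loading buffer. Put ladder on both sides and every five or six lanes, so you can size against a neighbour even if some curve remains. If it still smiles badly, use only the central third and run longer at lower power.

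For single-nucleotide sizing, use marker oligos with the same label, end chemistry and a similar sequence, because each of these shifts short oligos relative to a commercial ladder.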